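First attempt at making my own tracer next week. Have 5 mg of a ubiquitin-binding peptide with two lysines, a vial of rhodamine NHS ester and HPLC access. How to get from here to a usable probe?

I'd label 1 to 2 mg and purify a singly labelled species. Dissolve it at about 2 mM in 100 mM phosphate, avoiding Tris, and check the pH, since residual TFA acidifies it. Use pH 7 to favour a free N-terminus, or bicarbonate at pH 8.3 for the lysines if it's capped.

Add one equivalent of dye, freshly dissolved in dry DMSO. Leave for two hours at room temperature in the dark, then quench with 50 mM Tris.

Acidify and run on C18, using 5 to 60% acetonitrile with 0.1% TFA over 40 minutes, watching 214 and about 550 nm. Keep peaks separate, confirm masses, lyophilise and quantify by dye absorbance.

Titrate ubiquitin against 10 nM of each isomer. A dye can weaken binding at one position and spare it at another, so keep an isomer that unlabelled peptide displaces, ideally with a Kd within a few-fold of the unlabelled value fitted from that competition. If labelling kills binding, order a terminal cysteine version for maleimide labelling, trying the other end if that also binds poorly.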